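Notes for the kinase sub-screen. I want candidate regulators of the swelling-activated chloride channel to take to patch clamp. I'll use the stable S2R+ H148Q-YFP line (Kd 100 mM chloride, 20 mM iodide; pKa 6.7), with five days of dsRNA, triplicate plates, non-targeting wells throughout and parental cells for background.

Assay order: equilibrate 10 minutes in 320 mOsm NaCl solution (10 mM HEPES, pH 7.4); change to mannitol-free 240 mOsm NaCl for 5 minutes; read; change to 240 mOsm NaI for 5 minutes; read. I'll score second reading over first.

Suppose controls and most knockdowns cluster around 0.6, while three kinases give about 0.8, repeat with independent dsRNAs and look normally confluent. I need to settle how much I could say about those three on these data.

Because H148Q-YFP senses protons as well as halides, I first considered whether a pH change during swelling could produce your scores. Both readings come after swelling, at the same osmolarity and external pH, so much of that effect divides out, and any common drift is also in the controls. A knockdown would need its own substantial shift. With a pKa of 6.7, raising the ratio from 0.6 to 0.8 would take roughly half a pH unit of alkalinisation, either brightening the reporter between reads or weakening its iodide binding throughout. That is possible for an individual kinase, but less likely than reduced iodide entry.

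The other question is what limits that entry. Your ratio largely removes differences in cell number and reporter expression, while normal confluence and independent dsRNAs argue against gross toxicity and off-target effects. However, less swelling, less channel protein or less basal iodide uptake could each resemble altered gating. Basal uptake would have to supply around half the control quench to explain your result, which is unlikely with the channel strongly activated. The other two are indirect mechanisms for the follow-up to resolve.

You can say that knocking down each of the three kinases reproducibly reduces iodide quenching under hypotonic conditions, from about 40% to 20%, making them sound candidate positive regulators of the swelling-activated pathway. You can't yet claim direct phosphorylation or a halved conductance, since this endpoint is nonlinear. Take all three to patch clamp, comparing current density before and after swelling and checking that the cells swell normally.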